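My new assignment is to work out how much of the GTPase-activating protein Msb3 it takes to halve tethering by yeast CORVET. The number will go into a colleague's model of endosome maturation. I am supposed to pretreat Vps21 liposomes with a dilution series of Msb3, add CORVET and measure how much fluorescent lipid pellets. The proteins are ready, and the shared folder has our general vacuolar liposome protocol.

I cannot locate a halfway point without strong tethering at zero Msb3. Vacuolar recipes normally provide 1–2 mol% PI3P, while CORVET wants about 10, so the shared protocol could leave me fitting noise. Enriching a simple dilinoleoyl PC/PE mix would not work either. I need the whole background, with PI3P replacing some PC.

In mol%, that means dilinoleoyl PC, PE, PS and PA at 37.6, 18, 4.4 and 2, plus soy PI at 18, long-chain PI3P at 10, ergosterol at 8, and diacylglycerol and fluorescent PE at 1 each.

First I will try 100 nM CORVET on GTP-loaded Vps21 liposomes at 0.17 mM lipid, for 10 minutes at 27 °C. After 5 minutes at 2,500 × g, the value of 1 − (supernatant fluorescence / initial fluorescence) must clearly beat the buffer-only and Rab-free controls. Only then will I titrate Msb3.

The lipid requirement is only roughly mapped and may vary with Rab density, so I will check a second PI3P level and give my colleague the composition along with the midpoint.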